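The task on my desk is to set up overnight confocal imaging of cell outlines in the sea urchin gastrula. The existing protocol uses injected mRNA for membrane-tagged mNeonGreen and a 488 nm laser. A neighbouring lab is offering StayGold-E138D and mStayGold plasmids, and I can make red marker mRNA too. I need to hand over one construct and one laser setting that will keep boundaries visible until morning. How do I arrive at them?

My first impulse is to treat the two plasmids as interchangeable upgrades and use less light. That confuses lasting longer with being brighter. In day-old zebrafish, as membrane labels from codon-optimised mRNA, both fade more slowly than mNeonGreen at equal power, yet mStayGold merely matches its brightness and E138D reaches about half. Less light there means less signal with either. I don't know that urchins will behave the same way, so the setting has to come from my own gastrulae.

First I need comparable constructs. The donated proteins must get the same targeting tag and codon optimisation as our mNeonGreen, or I will be comparing construct designs too.

Next I need to allow for uneven injections. I will put membrane-targeted mScarlet3 mRNA into every mix and inject at the one-cell stage. The 40 pg of each mRNA that works in zebrafish is for a much larger egg, so I will start from our established urchin dose and keep it equal across constructs. Red will report volume only. It won't reveal whether a dim construct makes less protein or shines less well, but I can set power without knowing that.

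Then I will image gastrulae at one fixed set of settings, subtract the laser-off background from each channel, and take mean green over mean red. Each embryo gets one averaged value. Dividing each construct's average by mNeonGreen's gives its relative brightness.

For anything dimmer, I will try the protocol's power divided by that figure and see whether the familiar signal returns. Only then will I compare bleaching, with starting signals matched, because a shared power gives a dim protein undeserved credit. I will run that check for the full night and look at whether the embryos develop normally, as I cannot assume added light is safe.

If mStayGold's ratio matches, I will hand it over with the power unchanged. If it falls short, I will hand over whichever variant reaches our usual signal with acceptable fading and healthy embryos.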